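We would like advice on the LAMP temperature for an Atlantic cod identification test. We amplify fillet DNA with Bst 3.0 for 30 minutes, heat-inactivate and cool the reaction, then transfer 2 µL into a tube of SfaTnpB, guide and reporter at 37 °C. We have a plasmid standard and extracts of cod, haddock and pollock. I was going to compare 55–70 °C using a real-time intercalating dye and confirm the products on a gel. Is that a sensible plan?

Yes, run the gradient you propose. Unusually cool LAMP is useful when a moderately heat-tolerant nuclease shares the amplification incubation, because conditions that maximise DNA can then abolish reporter cleavage. Your SfaTnpB meets the product afterwards at 37 °C and never experiences the LAMP temperature, so you can optimise amplification in the ordinary way.

1. Prepare one master mix with the supplier's recommended primer, magnesium and polymerase concentrations, plus your dye.

2. Run triplicates at 55, 58, 61, 63, 65, 68 and 70 °C with about 1,000 plasmid copies per reaction. Include no-template controls at every temperature, and record for an hour so that you can see when background amplification begins.

3. Shortlist the two or three settings with early, reproducible amplification and a wide gap before any control rises. Check the products by melt curve or by the usual ladder on a gel. Expect a good setting somewhere in the sixties.

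4. Test those settings on replicate dilutions down to a few copies per microlitre, using your intended 30 minutes. Keep the one that reliably amplifies the lowest input with clean controls, and use speed to separate equals.

5. Put that dilution series through the entire procedure, including inactivation, transfer and detection at 37 °C. Omit the dye if it overlaps the reporter's channel. Carry the blanks through as well, and use their fluorescence to set the positive threshold.

6. Challenge the finished test with your cod, haddock and pollock extracts, and compare its calls with qPCR or barcode sequencing. Spike a portion of each negative extract with the standard to check for inhibitors from the fish.

Open amplified tubes well away from the bench where you assemble reactions, and use separate pipettes, since carried-over LAMP product readily causes false positives.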